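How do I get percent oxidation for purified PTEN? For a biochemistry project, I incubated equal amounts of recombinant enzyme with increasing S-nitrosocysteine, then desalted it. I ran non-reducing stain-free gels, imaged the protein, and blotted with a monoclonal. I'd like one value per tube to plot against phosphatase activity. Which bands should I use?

Most people would divide the shifted band by both bands together. That can underestimate oxidation, because S-nitrosocysteine can yield PTEN that the antibody binds poorly. Use percent disappearance of the reduced band, 100 × (1 − R_treated/R_untreated), with R normalized to the lane's entire stain-free signal.

The evidence comes from cells and is limited, so check your preparation. Treat thirds of each reaction with vehicle, 20 mM DTT or 20 mM ascorbate, then reblot. Regaining lost total signal with DTT reveals hidden oxidized enzyme. If ascorbate reduces a known S-nitrosothiol yet restores nothing here, a disulfide is likely.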